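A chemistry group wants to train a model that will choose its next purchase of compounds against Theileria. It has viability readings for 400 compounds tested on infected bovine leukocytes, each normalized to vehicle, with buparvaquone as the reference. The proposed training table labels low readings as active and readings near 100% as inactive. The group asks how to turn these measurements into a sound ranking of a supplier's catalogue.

The ranking can only be as good as the labels, so begin with what a well measures. Let N be host number, q the signal per cell, and p the parasite nuclei per cell. With t for treated and v for vehicle, relative viability is approximately

V = (Nt × qt) / (Nv × qv).

The desired quantity is parasite reduction,

R = 1 − pt/pv.

V contains no p, so it predicts R only if host number or metabolism reliably follows parasite load. That link can fail in both directions. Host toxicity lowers V without any specific antiparasitic action, and V can stay near 1 for days while R rivals that of buparvaquone. A model trained on V would learn to reject the latter compounds and their relatives.

It follows that p must be measured regardless of V. Stain with DAPI and for H3K18me1, and count parasite nuclei in at least 50 cells per condition in three experiments. Label compounds active when R exceeds three vehicle standard deviations, and leave uncounted compounds unlabelled. Train on those labels, keeping host count separate. How often viability misses activity is unknown, but plotting R against V will show it for this library.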